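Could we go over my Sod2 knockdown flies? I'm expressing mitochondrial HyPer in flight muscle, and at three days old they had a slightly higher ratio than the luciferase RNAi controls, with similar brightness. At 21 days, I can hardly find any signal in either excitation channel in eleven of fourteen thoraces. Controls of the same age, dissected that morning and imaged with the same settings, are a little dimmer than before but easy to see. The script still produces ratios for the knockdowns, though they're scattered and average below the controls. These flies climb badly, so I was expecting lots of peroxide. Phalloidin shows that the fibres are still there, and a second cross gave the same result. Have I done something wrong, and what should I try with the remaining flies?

Probably not. With a repeat cross and visible controls, the signal loss looks real. Those ratios are unusable, though, because the script is dividing background by background. Normally, oxidation brightens one channel as it dims the other.

My best bet is that prolonged redox imbalance has disabled the sensor, though the mechanism is uncertain and darkness is no measure of peroxide. Damaged mitochondria may also lose the sensor or fail to import it. Phalloidin only shows that the actin remains. I'd divide the remaining flies and controls as follows:

1. Stain for 4-hydroxynonenal, which reports oxidative lipid damage without needing a working sensor.
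2. Stain for ATP5A and HyPer, using a polyclonal anti-GFP with a far-red secondary. Mitochondria without HyPer suggest failed import, expression or stability, while loss of both suggests mitochondrial loss.
3. Treat fresh thoraces with 20 to 30 mM ammonium chloride. Acidification dims HyPer and lowers its ratio, so rapid recovery implicates pH. Protein that is present but stays dark may be damaged or misfolded.
4. Freeze about five thoraces per replicate for an anti-GFP blot and qPCR. A larger precursor band supports failed import, while low transcript points to expression.

Report the eleven of fourteen as unmeasurable, using a threshold from sensor-free muscle. The three visible ones may be unrepresentative.

Next time, image at 7, 10 and 14 days, with mitochondrial SypHer as a pH control, or use mito-roGFP2-Orp1, though these could fade too. Compare only ages at which both genotypes remain visible and respond to peroxide and DTT. Sod2 converts superoxide to peroxide, so knockdown flies can climb badly without having more peroxide.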